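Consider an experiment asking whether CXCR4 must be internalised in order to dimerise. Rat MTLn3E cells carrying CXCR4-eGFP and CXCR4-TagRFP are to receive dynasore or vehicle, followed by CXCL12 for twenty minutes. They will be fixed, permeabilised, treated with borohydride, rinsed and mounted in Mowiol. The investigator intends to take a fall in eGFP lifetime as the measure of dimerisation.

A measured decay contains every photon that reaches the detector, whether or not it came from the donor. Short-lived background therefore resembles energy transfer. In this preparation, dynasore treatment produces diffuse green and red emission, probably from the drug itself, and the apparent donor lifetime falls to around a third of normal. Ligand-induced dimerisation takes off only about a tenth, so the artefact swamps the biology.

Test any drug before interpreting its effect. Prepare cell-free, untransfected and donor-only wells, each with drug or vehicle, and process them in full. Measure lifetime and raw intensity in both channels before fixation and again after mounting. A compound passes if it neither adds light nor shortens the donor lifetime.

For a compound that passes, calculate E = 1 − τDA/τD, where τDA is the donor lifetime with acceptor and τD comes from donor-only wells in the same row. For one that fails, a drug-treated reference may not rescue the calculation, because the background's share varies with cell brightness.

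The proposed experiment should therefore use dynamin knockdown in place of dynasore, with confirmation that internalisation is blocked.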